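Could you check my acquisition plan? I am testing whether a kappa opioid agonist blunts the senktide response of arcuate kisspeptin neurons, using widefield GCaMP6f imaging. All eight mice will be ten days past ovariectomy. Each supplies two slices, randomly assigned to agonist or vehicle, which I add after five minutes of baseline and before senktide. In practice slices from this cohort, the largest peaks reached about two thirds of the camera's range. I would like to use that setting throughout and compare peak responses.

Your single setting is appropriate. Illumination needs extra thought when gonadectomized mice are compared with intact ones, because their kisspeptin neurons can be several times brighter at rest and can saturate a camera set up for intact tissue. Your mice are all ovariectomized, at the same interval, and each contributes to both treatments. You also chose the setting on that tissue and have room above its strongest responses.

Keep lamp power, exposure and gain constant, and alternate which treatment is recorded first so that time since slicing is balanced. Subtract background, take each cell's F0 from event-free frames before either drug arrives, and calculate ΔF/F0 = (F − F0)/F0. Measure the peak within the same window after senktide in every recording, with the routine glance at raw pixel values.

Average the cells within each slice, then compare agonist with vehicle in a paired analysis of the eight mice. Report the mean paired difference and its confidence interval. There is no reason to give the two treatments different light levels.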